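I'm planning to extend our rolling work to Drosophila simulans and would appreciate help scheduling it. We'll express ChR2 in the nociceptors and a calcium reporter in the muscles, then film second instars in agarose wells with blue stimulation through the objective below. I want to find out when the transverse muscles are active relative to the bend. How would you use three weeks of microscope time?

Spend the first sessions scoring about 20 rolls for whether the facing muscles are entering or leaving the bend. Second instar melanogaster, lit this way in water-filled wells, show entry in roughly four cases out of five, even though they turn both ways about equally. Such views can miss transverse muscles active in the opposite phase, which you might wrongly call silent. Your species may or may not share the skew.

With balanced phases, continue unchanged. With few relaxing views, test a stimulus from above. If the majority reverses, light placement lets you select the phase. If nothing changes, the cause is still undecided, particularly as 488 nm imaging light keeps exciting ChR2 from below.

Your next option is more rolls, which requires no explanation of the skew. Only if that overruns your three weeks should you consider Goro activation, provided you can target those neurons in simulans. Some rolling pathways bypass them, and it has yet to be shown that they deliver more relaxing views, so repeat the count.

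Give the remaining time to the arrangement that yields enough relaxation.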